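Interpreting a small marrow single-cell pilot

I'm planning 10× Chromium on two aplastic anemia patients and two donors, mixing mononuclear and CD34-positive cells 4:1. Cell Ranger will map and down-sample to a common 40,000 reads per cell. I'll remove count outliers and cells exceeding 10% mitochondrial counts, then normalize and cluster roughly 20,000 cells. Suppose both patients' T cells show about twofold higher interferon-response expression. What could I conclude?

Sequencing depth is worth considering first, because shallow libraries miss transcripts and uneven depth can mimic expression differences. Here, though, 40,000 reads per cell is a reasonable depth, and you are equalising it across samples before normalising. Individual cells will still have dropouts, but an interferon programme averaged over many genes and hundreds of T cells per person is fairly robust to them. A false twofold shift would need a large residual imbalance in both patients, which is unlikely and would show up in their T cells' UMI and detected-gene counts.

Cell composition could also contribute. Your 4:1 mixture distorts overall marrow proportions, but it should have little effect on expression within T cells, which come almost entirely from the mononuclear fraction. Patients may have more effector or memory T cells, however, so part of the increase could reflect a different subset mix. Comparing like subsets will tell you which kind of difference you have, and either would be a real feature of these samples.

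The main limit is that your 20,000 cells come from four people. Infection, transfusion, treatment or age could contribute to an interferon signal, and two patients cannot separate those from the disease. Seeing it in both is encouraging, particularly if each exceeds both donors and the samples were handled alike, but the comparison should be shown per person.

You could conclude that marrow T cells from these two patients express roughly twice as much of the interferon-response programme as those from these two donors. That is a credible pilot observation, consistent with the established role of T cell activation and interferon-gamma in aplastic anemia, and it justifies a larger cohort. It would not yet establish that the finding is general or causes marrow failure, and the signature alone would not show which interferon is responsible or that these T cells produce it.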